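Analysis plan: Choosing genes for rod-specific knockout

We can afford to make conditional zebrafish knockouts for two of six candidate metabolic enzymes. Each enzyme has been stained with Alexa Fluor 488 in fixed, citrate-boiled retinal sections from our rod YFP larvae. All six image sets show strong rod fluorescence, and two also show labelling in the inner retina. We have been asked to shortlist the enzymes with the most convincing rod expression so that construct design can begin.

The shortlist will wait until rod expression has been established independently of the green images. Rod YFP can stay bright after boiling, so an enzyme absent from rods could look strongly positive and cost us months of breeding. All six candidates start as undetermined in rods. Labelling in YFP-negative inner retinal cells remains provisional, pending antibody validation.

We will stain fresh sections for each enzyme with Alexa Fluor 647, using YFP only to outline rods. Adjacent sections from the same larvae will receive no primary. Bleaching the old slides would not reliably clear green, because YFP can survive lithium borohydride too.

A candidate will qualify only if a validated antibody gives far-red rod signal that is lost without primary. Equivalent staining in non-transgenic siblings will also count.

Persistence of YFP is not seen in every laboratory, and the surviving fraction is unknown, so we will apply no assumed correction. We will photograph unstained sections before and after our retrieval at the original exposure. The existing rod data will be readmitted only if the reporter falls to the level of treated non-transgenic siblings.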